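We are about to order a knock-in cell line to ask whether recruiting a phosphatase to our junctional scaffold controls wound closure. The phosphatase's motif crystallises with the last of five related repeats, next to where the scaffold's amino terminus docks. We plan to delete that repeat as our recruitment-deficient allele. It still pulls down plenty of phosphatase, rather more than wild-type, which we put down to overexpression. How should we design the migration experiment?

Settle the allele first, because yours may increase recruitment and reverse your interpretation. Cutting beside the docking site could release a closed scaffold, uncovering repeats that together bind more phosphatase than the masked wild-type does.

Delete the phosphatase's motif instead, or change its buried hydrophobic residues to alanine. In at least three pulldowns normalised to captured bait, verify that this brings binding to tag-only levels with both scaffold versions. Test isolated repeats for the suspected extra sites. Then knock in the validated motif mutation and compare wound closure with matched unedited cells.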